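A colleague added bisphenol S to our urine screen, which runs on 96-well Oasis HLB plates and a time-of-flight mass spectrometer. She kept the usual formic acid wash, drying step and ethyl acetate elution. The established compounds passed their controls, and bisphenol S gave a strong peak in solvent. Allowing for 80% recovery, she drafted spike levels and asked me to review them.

The 80% needs measuring. Under these conditions, HLB can lose some phenolic or acidic compounds almost entirely while the others recover fully, and bisphenol S is vulnerable whatever the detector. Bond Elut Plexa may do much better, although it can lose polar neutrals. Evidence is limited, so run the whole panel on both. For each, prepare urine blanks, three wells spiked before extraction and three extracts spiked afterwards. Percent recovery is 100 times the before-spike area divided by the after-spike area. Choose the plate first, then set the levels.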